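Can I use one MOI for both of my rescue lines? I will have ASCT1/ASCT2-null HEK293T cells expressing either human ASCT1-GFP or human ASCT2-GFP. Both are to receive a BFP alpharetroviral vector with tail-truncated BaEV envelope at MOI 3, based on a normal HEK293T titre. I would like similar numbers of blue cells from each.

You won't get similar numbers. That titre mainly reflects ASCT2, and in these cells BaEV vectors enter hundreds of times less efficiently through human ASCT1. Expect most ASCT2 cells to turn blue, against roughly one ASCT1 cell per thousand. Spinoculation (1,200×g, 23 °C, 2 hours) recovers only several-fold.

If BaEV entry matters, measure each line's positive fraction on day 3, counting at least 100,000 cells and subtracting receptor-null background, before committing to a scale. If you simply want BFP in both lines, use VSV-G, which doesn't need ASCT2.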